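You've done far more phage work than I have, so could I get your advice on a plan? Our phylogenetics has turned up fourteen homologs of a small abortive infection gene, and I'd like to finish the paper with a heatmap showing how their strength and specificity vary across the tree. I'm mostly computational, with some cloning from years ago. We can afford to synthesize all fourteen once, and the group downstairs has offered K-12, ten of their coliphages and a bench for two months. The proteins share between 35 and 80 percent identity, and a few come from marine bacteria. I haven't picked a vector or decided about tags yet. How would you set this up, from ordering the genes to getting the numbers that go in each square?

I'd order all fourteen codon-optimized, untagged and already cloned into a low-copy arabinose-inducible vector such as pBAD33, with identical ribosome binding sites. Tags can disrupt small proteins. Maintain them with 0.2% glucose to limit toxicity.

Spend two weeks finding one induction level that doesn't slow growth (try 0.002 to 0.2% arabinose), including empty vector and a known active homolog. Then spot tenfold dilutions of each phage on every strain, using three independent cultures. Use 30 °C throughout, retesting inactive marine homologs at 25 °C.

Plating may understate defense, since plaques can form despite reduced yield, so also infect every pair in liquid, in triplicate, at 0.001 phage per cell. After at least hundredfold amplification on empty vector, but before it plateaus (try three hours), titer supernatants on plain K-12.

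Split each square between the assays, each showing the mean log10 of empty-vector titer divided by homolog titer. Compare strengths within each phage. Flag detection limits and smaller plaques.

Before calling a blank row inactive, check expression with a tagged copy. Expression also affects apparent strength, so specificity differences will be your firmer result.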